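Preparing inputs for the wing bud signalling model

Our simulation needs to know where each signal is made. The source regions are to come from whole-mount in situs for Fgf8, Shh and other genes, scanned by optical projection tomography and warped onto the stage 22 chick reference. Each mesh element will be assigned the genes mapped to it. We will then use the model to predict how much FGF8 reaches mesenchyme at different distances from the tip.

1. **Build the Fgf8 source from fluorescent tyramide scans.** Dark NBT/BCIP signal from the ridge ends up in mesenchyme after warping. Importing it would make receiving tissue produce FGF8 and distort the predicted gradient. Tyramide gives a more closely confined domain.
2. **Keep glutaraldehyde out of the fixative.** It raises autofluorescence, which competes with the signal.
3. **Develop with anti-DIG peroxidase and an Alexa Fluor 568 tyramide kit.** Use the supplied protocol with increased volumes, since whole embryos must stay covered.
4. **Flag elements near the ridge that receive both Fgf8 and another gene.** Whatever the stain, a warp cannot be relied on to divide two layers that touch.
5. **Check those sites by hybridising stage 22 sections.** These show the layer directly. They distinguish real sharing, such as Wnt5a with Fgf8 in the ridge, from the false overlap with mesenchymal Shh.
6. **Correct the mesh before running it.** The simulation treats every assignment as true. Restrict Fgf8 production to ridge elements, and allow shared sources at that boundary only where sections support them.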